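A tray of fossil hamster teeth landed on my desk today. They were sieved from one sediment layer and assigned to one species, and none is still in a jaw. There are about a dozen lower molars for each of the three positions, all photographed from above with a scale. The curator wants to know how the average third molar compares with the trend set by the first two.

Above all, I must take both length and area from these photographs and answer once for each. A long, slender tooth can beat the inhibitory cascade prediction in length while trailing it in area, and neither is known to be the truer size.

I'll multiply each tooth's length by its width, average by position, and work out D = (M3 − 2M2 + M1)/M1 from mean lengths and again from mean areas. Resampling within positions will give rough 95% intervals. The curator gets both directions, merged into one verdict only if both intervals exclude zero on the same side.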